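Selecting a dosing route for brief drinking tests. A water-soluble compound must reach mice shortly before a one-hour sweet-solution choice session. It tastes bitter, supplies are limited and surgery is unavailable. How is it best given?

Give it by intraperitoneal injection. This bypasses the mouth, delivers an exact dose with little waste and acts quickly. Putting a bitter compound in the drinking solution would alter preference directly and make the dose depend on intake.

Dissolve it in sterile saline, near neutral pH, and inject 5 to 10 mL/kg with a 27 to 30 gauge needle, about 15 to 30 minutes before the session unless its kinetics suggest otherwise. Low dead space insulin syringes save material. Even in well-handled mice, an unfamiliar injection can raise water intake and so lower preference while sweet intake holds steady. Check for this in your setup by recording a few uninjected sessions, then giving saline before sessions on consecutive days up to dosing, until water intake on injected days is in its uninjected range. Allow about two weeks, then compare drug and vehicle in counterbalanced order with washout between them.

Subcutaneous injection over the shoulders is a good alternative if the compound irritates the abdomen or is rapidly cleared on first pass through the liver, though onset may be a little slower. Use gavage only if the oral route matters to your question, since it often needs more compound and adds fluid to the stomach just before drinking.

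Pilot the dose in a few mice and record water, sweet solution and total intake alongside preference, because sedation or malaise can masquerade as lost interest in sweetness. Make the sweet solution familiar before any dosing, as mice readily learn to avoid a new taste paired with feeling ill.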